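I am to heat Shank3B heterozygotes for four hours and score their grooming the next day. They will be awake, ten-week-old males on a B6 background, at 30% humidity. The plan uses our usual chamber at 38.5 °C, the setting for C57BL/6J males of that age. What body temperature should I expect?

An inherited number and a different line of animals make me pause. A rule carries the properties of whatever it was worked out on, as when judging bacterial numbers in soft agar by the cloudiness of broth gives far too few, possibly because agar hides cells.

For that to hurt me, these mice would have to differ in how far their bodies settle above the air. C58/J do differ. Despite resting cooler than C57BL/6J, they need only 33.5 °C and pass 40 °C at our setting, which is why unfamiliar strains are calibrated upward from several degrees lower.

But Shank3B heterozygotes on B6 are known to settle about 1 °C above the chamber, just like C57BL/6J, and my age, sex and equipment are unchanged. The necessary difference is absent. I expect about 39.5 °C, and will run at 38.5 °C with the usual readings, saline and gradual cooling.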